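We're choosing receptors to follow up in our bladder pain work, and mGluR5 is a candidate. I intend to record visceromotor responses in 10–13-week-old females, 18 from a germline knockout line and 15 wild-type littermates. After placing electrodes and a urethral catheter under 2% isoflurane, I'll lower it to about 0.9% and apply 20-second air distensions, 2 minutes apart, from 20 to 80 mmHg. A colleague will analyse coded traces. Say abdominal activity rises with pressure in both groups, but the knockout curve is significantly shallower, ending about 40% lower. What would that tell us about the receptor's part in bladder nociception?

If this result led to a fruitless follow-up despite littermate controls and coded analysis, the cause would have to be something that travels with genotype and lowers the reflex without reflecting the receptor's role in nociception.

One candidate is adaptation to lifelong deletion. Other receptors or circuits may change during development, and littermates cannot reveal that. Compensation that replaces a missing function, however, would shrink the deficit. To make the conclusion wrong, secondary changes would have to create most of a 40% reduction while the receptor itself contributed nothing. That is possible, but less likely than the direct explanation, since mGluR5 normally increases excitability in nociceptive pathways. It limits claims about when the receptor acts, without undoing the evidence for its involvement.

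Another candidate is the step between sensation and muscle activity. If knockouts were more deeply anaesthetised at 0.9% isoflurane, their abdominal responses could be smaller for that reason alone. The reflex is sensitive to depth, so it is worth noting breathing rate and the concentration at which reflexes return in each genotype. Still, the knockouts retain a pressure-graded response, which argues against gross suppression, and nothing described suggests a difference in depth large enough to explain the curve.

The reasonable reading is that mGluR5 is needed for a full visceromotor response to noxious bladder distension in female mice, supporting a facilitating role in bladder nociception. It is not essential for the response, since much remains without it. The result does not locate its action in the bladder, spinal cord or brain, or mean that it carries exactly 40% of the signal. It does justify following up the receptor, with acute selective antagonism in adult wild-type mice as the natural next experiment.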